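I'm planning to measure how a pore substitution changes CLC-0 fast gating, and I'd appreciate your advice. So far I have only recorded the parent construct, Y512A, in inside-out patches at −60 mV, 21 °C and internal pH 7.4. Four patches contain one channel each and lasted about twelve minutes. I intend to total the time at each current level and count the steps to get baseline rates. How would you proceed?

Build your substitution on C212S if you can, and analyze the existing records only after excluding zero-current events longer than about 50 ms. Under your conditions, Y512A's slow gate shuts on the order of once a second. Some of these interruptions end within 200 ms and merge into the fast closed-time distribution, so they survive ordinary gap removal. At an open probability near 0.6, having them fill a tenth of your record lowers the opening rate by about a fifth. A substitution that merely altered inactivation could then look like a fast-gate mutant.

Here is my plan.

1. Look through each trace at 5 Hz to judge its slow gating. Do this for C212S too, because the evidence favoring it is modest and it may have very brief inactivations.

2. Return to the raw data, filter at 100 Hz, and assign levels zero, one and two.

3. Draw the zero-level survival curve on semilog axes. Its initial linear decline gives τ₀, probably near 10 ms. An excess at longer times signals slow closures.

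4. Set your actual threshold to 5τ₀. Take out each longer closure completely, so that neither its duration nor its entry and exit contribute to any total. Reset the threshold for each construct and any new voltage, chloride concentration, pH or temperature.

5. Sum the retained times T and steps N. Then use Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), α = (N₀₁ + N₁₂)/(2T₀ + T₁) for opening, and β = (N₂₁ + N₁₀)/(2T₂ + T₁) for closing. Apply a missed-event correction if dwells are near the filter's dead time.

6. Verify that the levels follow (1−Po)², 2Po(1−Po) and Po², and that τ₀ is close to 1/(2α). An N₁₂/T₁ appreciably above α points to residual inactivation. Should these tests fail, move to a model containing inactivated states.

7. Rerun with thresholds spanning 4τ₀ to 10τ₀, and state how far the rates move and what share of time you discarded.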